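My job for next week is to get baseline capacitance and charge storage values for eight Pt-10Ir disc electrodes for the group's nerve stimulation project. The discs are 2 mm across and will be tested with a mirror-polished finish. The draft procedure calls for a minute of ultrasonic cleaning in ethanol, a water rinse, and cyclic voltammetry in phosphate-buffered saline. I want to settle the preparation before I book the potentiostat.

I should ask whether the wash could change the surface I am meant to measure. With this alloy it does when the metal has been textured by femtosecond laser. Near 10 J/cm², even a minute of sonication in ethanol knocks out bits of the texture as long as about 10 µm, and the electrode goes on looking properly rough. Its capacitance also ends up lower than after cleaning with a CO₂-snow jet. If I had such electrodes, I would be arranging to use snow.

Mine are mirror-polished, though. They have no delicate raised structures and no layer of particles deposited by a laser, so that kind of loss has nothing to act on. The alloy and the solvent match, but the vulnerable surface is absent. All I need to remove is grease and polishing residue, which an ultrasonic bath does well.

I will sonicate all eight for one minute in ethanol, rinse them in deionized water, and run the voltammetry with the same settings for each. The draft procedure stands.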